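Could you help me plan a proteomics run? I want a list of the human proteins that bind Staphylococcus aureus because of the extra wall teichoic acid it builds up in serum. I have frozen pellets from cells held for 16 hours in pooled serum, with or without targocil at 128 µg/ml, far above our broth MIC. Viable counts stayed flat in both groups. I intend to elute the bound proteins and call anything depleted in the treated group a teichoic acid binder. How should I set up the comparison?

Your counts are flat even without drug, so nothing yet shows that targocil worked. In non-dividing cells in serum, this export inhibitor can leave D-alanylated wall teichoic acid (WTA) elevated at your dose. True binders could then look unchanged and drop off your list.

Validate the contrast before booking the instrument. With one serum batch, prepare serum-only cells and separate cultures containing tarocin A1 at 64 µg/ml or tunicamycin at 128 µg/ml throughout. Both inhibit the first enzyme, TarO. Include exponential broth cells as the baseline, and confirm by plating that the doses are sublethal.

Extract WTA from equal cell numbers, including your stored pellets. Quantify it on alcian blue-stained native gels and assay D-alanine enzymatically. For both readouts, calculate (inhibitor − broth)/(serum − broth), and submit only treatments that score near zero. These doses come from one strain background, so yours may need adjusting.

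Shortlist proteins depleted by both TarO inhibitors, since tunicamycin can also affect peptidoglycan. Proteins that bind fully to pre-existing WTA may still be missed.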